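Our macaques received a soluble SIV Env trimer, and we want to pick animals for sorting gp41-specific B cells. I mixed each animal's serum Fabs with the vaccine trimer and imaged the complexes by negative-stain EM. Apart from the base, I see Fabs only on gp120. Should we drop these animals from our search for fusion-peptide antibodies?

Don't drop them yet. The vaccine trimer alone can miss antibodies, particularly against conserved gp41 sites, possibly because dominant responses obscure them. Split every macaque's Fabs and complex them separately with the vaccine trimer and a related, native-like SIV trimer that they never received but their sera bind. Keep conditions and particle counts comparable, then choose animals using the epitopes seen on either probe. Keep both maps, since the relative may miss gp120 responses. The evidence is limited and comes from HIV-1, so check decisive negatives by competition ELISA.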